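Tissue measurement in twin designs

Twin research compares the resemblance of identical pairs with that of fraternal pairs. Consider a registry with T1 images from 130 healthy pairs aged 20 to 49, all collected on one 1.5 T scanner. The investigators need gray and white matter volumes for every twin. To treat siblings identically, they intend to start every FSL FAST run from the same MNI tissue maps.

Identical treatment can give both siblings the same error. MNI initialization alone can tilt FAST toward white matter at the expense of gray, so close agreement within pairs does not demonstrate accuracy. Pooling such segmentations into registry priors would hand some of the tilt onward.

Derive the priors from segmentations that used none. Classify each bias-corrected, extracted brain in its own space, and screen the partial volume maps for common faults. For each decade of age, normalize gray matter intensity, form a rigidly MNI-aligned mean image, and refine it through repeated nonlinear registration and averaging until it settles. Transfer the maps using the resulting warps, then compute a mean for each tissue.

Now segment every twin again with the registered priors for their decade. The options `-A` and `-a` supply the images and transform, while `-P` extends their influence from initialization into the final labeling.

Validation of this procedure is modest, and its advantage over using no priors is established only for gray matter. Withhold several whole pairs from template building, label them manually, and compare each tissue's overlap and signed volume error across custom, MNI-seeded, and prior-free runs.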